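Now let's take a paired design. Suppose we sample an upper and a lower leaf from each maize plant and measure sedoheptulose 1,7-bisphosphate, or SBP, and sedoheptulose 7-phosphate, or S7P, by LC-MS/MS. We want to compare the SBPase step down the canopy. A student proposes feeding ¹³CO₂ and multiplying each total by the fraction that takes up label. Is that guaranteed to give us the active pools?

No. It is the first estimate to try, but it isn't an established correction.

Think about what happens without it, though. In maize, much of the measured SBP can sit unlabelled while the rest of the cycle labels heavily. We don't know why. The total then inflates SBP:S7P and makes SBPase look more restrictive. Pairing won't rescue us, because we cannot assume that upper and lower leaves share the same unlabelled fraction.

So label about three leaves per position, at their own growth light and temperature, and freeze-clamp in the light at 30 and 60 minutes. Using unlabelled controls, confirm that S7P and ribulose 1,5-bisphosphate label heavily. Once labelling has flattened out, take f as one minus the fully unlabelled fraction, and compute (SBP × f_SBP)/(S7P × f_S7P).

Notice what we just assumed: one pool turns over completely, and everything else stays unlabelled. That is why I can't promise success.

If SBP keeps up with its neighbours, use the totals. Otherwise, show both ratios, and rest your argument on profile differences that hold with and without SBP.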